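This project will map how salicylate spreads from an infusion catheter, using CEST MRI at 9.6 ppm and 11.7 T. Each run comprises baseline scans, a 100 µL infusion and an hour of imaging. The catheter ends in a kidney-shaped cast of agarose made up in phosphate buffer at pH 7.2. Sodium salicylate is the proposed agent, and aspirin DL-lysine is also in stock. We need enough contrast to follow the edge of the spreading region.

Infuse sodium salicylate as proposed, dissolved in the same buffer as the cast. Its phenolic proton is available for exchange from the first image.

The choice would need more thought for intravenous dosing of a mouse. There, blood and liver esterases unmask aspirin within minutes, and the initially silent compound can produce more renal contrast than salicylate, apparently through better delivery. Our catheter empties into buffered agarose, which has neither esterases nor a circulation. Aspirin would hydrolyze only slowly and remain mostly invisible throughout the run, so no aspirin arm is planned.

The analysis will proceed in the standard way. We will check frequency offsets against a B0 map, then calculate ST = 1 − Mz(+9.6 ppm)/M0 in each voxel, where Mz is the saturated signal and M0 is the unsaturated reference. Mean baseline ST will be subtracted. Gel standards at matching pH and temperature will convert the change to concentration. We will define the edge at one fixed concentration above the noise and report its distance from the catheter over time.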